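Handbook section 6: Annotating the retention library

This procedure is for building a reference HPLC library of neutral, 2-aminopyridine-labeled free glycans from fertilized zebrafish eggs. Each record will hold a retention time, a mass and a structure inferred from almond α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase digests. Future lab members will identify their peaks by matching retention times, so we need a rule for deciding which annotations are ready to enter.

Enter "no terminal β1-4 galactose" or "no α1-3 fucose" only with support from an independent structural method or a digest validated on a Galβ1-4Gal cap. Egg glycans assigned this cap can withstand both enzymes, though nobody has put a figure on it, and later users would inherit any false annotation.

1. Read each digest beside its LC-MS composition. Flag hexoses beyond the core and one galactose per antenna, because they may be caps.
2. Test both enzymes on an authentic capped, fucosylated glycan, because ordinary controls can digest while caps survive. Failing that, use a flagged peak, whose failure to move proves nothing.
3. Try normal and tenfold doses beside Galβ1-4GlcNAc and Lewis x controls, in case enzyme is limiting.
4. Count lost residues by MS, because a shift may involve only an uncapped antenna.

Is the larger dose sure to work? No, it is only a trial. Adopt it if the capped antenna is cleaved. Otherwise, enter "resistant, unresolved" and queue the peak for MS/MS against standards, methylation analysis or NMR.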